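A response that levels off early says little about how much activity lies behind it. Cells stripped of nine-tenths of the signalling receptor US28 keep about half their signal, probably because a small amount nearly saturates the next step. Judged by signal alone, an excellent knockdown looks feeble.

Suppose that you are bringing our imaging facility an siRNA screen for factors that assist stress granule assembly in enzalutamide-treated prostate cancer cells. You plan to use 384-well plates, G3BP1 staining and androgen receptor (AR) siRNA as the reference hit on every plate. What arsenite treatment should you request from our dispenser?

Your screen also reads a depletion through a downstream response with an upper limit. AR takes the place of US28, and the percentage of cells with granules is the signal. At the customary 500 µM arsenite, stress probably overwhelms any need for AR. Your reference wells would resemble negative controls, and similar helpers could be missed.

Please book a calibration plate first. Treat control-siRNA cells with 10 µM enzalutamide or vehicle for 24 hours, then with 0, 10, 20, 50 or 100 µM arsenite for an hour. Enzalutamide lowers the threshold for assembly, so a half-maximal dose found in vehicle would be too strong. Request the lowest dose giving clear granules after enzalutamide while vehicle-treated cells stay at background, typically 20 µM. AR's effect is lost above about 100 µM.

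Schedule fixation between 30 and 60 minutes. AR knockdown only postpones assembly, and your reference hit will fade by about 75 minutes.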